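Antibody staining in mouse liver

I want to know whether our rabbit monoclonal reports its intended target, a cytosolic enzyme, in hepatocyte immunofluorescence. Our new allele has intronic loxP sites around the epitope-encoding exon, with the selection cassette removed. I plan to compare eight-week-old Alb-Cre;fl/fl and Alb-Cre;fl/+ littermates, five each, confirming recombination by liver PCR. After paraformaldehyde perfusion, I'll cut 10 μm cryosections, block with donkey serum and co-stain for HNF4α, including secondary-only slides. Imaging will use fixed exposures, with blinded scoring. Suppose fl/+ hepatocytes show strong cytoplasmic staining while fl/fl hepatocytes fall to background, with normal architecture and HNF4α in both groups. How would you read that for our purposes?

We need to ask whether anything besides loss of the target could erase staining in the fl/fl hepatocytes. Cre can stress cells as well as recombine DNA, but both groups carry Alb-Cre, so that cannot readily explain the difference. The loxP sites could disturb expression, but they are intronic, the cassette is gone and the controls retain a wild-type allele. Having only one working copy might dim those controls, yet they stain strongly.

Next we consider the deletion itself. A truncated protein might survive, but it would lack the epitope, so it would not confuse this test. Alb-Cre recombination builds up after birth and is generally extensive by eight weeks. Whole-liver PCR may still show an unrecombined band, because endothelial, Kupffer and other non-parenchymal cells retain the allele. Any staining remaining in those cells would therefore not automatically count against the antibody.

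Could processing create the contrast? Paraformaldehyde can mask epitopes and add to liver autofluorescence, while a soluble enzyme can wash out of poorly fixed sections. However, both genotypes receive the same handling, and preserved architecture and HNF4α argue against failed staining or lost hepatocytes. The secondary-only slides cover autofluorescence and background from the serum and secondary antibodies. Bleed-through from HNF4α would be nuclear and present in both groups. Finally, deleting the enzyme might suppress some other protein that the antibody recognizes, but that protein would have to disappear almost completely from otherwise normal-looking cells, which is a much more strained explanation.

I would go ahead as planned and read this result as strong evidence that the antibody reports its intended target in mouse hepatocytes under these fixation and staining conditions. The risk that the cytoplasmic signal is substantially off-target looks small, and I am confident in that reading for your purpose.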